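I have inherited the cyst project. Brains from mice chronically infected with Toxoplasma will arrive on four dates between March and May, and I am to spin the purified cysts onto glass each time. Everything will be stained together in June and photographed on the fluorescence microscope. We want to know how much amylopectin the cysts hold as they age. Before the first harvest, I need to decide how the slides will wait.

My instinct says freezer methanol, since glycogen leaches into water. But amylopectin granules are insoluble, and fixing and keeping cysts in methanol at −20 °C weakens their periodic acid–Schiff fluorescence. I would still see the trend, yet my fixed thresholds would understate the stores.

So every harvest gets 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), then waits in PBS at 4 °C. The dimming is only described qualitatively, and no shelf life is established. I'll split a spare preparation and compare brief with prolonged storage before trusting March slides in June.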